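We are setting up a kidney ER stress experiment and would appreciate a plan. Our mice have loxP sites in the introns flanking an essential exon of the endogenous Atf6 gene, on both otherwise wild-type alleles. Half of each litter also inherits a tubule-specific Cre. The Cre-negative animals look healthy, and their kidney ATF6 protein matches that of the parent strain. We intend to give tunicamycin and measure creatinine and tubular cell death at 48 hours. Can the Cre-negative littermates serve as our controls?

A hasty result can understate a pathway's importance if its healthy-looking controls are already partly deficient. That risk arises when a wild-type transgene keeps a homozygous mutant alive, especially if mutant protein is still made. The transgene may supply enough working protein for development and too little for acute stress, so littermates with an endogenous wild-type allele are needed as controls.

Your loxP sites sit in the native gene. Without Cre, both alleles make normal ATF6 from their own promoters, in normal amounts, and there is no mutant protein to compete. Your Cre-negative littermates are the right controls, and the standard conditional knockout design applies.

1. Keep crossing Cre-positive and Cre-negative floxed mice so that each litter supplies both groups. Balance the groups for age and sex.
2. Confirm deletion in isolated tubules. Whole kidney includes cells that do not express Cre, so some ATF6 will remain in a bulk lysate.
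3. Run an ordinary dose pilot in both genotypes through 48 hours, with close observation and humane endpoints. If the knockouts decline early, move collection forward or reduce the dose for everyone.
4. Randomize each genotype to tunicamycin or vehicle, using the pilot's variability to set group sizes. Add Cre-only mice if the driver has not been characterized under this treatment.
5. Collect all groups at the same interval after dosing. Measure creatinine and induction of an ATF6 target such as BiP, and score TUNEL staining on coded slides.
6. Test the interaction between genotype and treatment, accounting for litter, to see whether tunicamycin does more harm after deletion.

If injury rises more in the knockouts, and Cre alone does not explain it, you can conclude that tubular ATF6 is protective under this challenge.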